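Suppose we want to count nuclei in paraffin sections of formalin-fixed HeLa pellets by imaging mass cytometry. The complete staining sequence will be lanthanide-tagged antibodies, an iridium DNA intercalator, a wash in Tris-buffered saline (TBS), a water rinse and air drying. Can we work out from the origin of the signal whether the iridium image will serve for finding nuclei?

Each pixel reports the metal ablated at that spot. Its iridium signal is therefore the intercalator bound to DNA plus any iridium deposited there in other ways. In pellet sections, following iridium and TBS with 10 µM silver nitrate adds to that second term, because flakes containing both metals form.

A mixed flake requires silver, however it forms, and this sequence supplies none. That contribution is therefore zero, and the TBS wash can stay. Stain as planned, identify nuclei in the iridium image and count them as usual.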